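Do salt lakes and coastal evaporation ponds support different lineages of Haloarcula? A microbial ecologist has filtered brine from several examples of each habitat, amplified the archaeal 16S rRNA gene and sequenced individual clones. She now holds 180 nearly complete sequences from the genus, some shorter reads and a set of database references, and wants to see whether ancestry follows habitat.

The usual approach puts every good sequence into one tree, which wrongly assumes that each organism contributes one kind of sequence. A Haloarcula cell can carry markedly different 16S copies, and each clone captures only one.

Suppose lake and pond strains both carry types A and B. If the types differ more than the strains do, lake A joins pond A, and each strain appears twice. If lake clones happen to be mostly A and pond clones mostly B, copy type looks like habitat preference. The differences are real, so chimera screening and bootstrapping cannot expose the mistake.

It follows that only copies of the same type should be compared. Types must be defined where the source strain is known, so align sequences of at least 1,400 bases with individual copies from complete genomes. Find blocks that separate copies within strains and recur across strains. Classify every clone by these positions, and every reference too, since references arose the same way. Set ambiguous sequences aside and keep the type best represented among references. Count losses per habitat, and analyze any other abundant type separately. If each genome's copies cluster together, filtering is unnecessary.

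The remaining sequences may hold too few differences to settle their branching order. Therefore, realign them with outgroups from related genera and infer maximum-likelihood, parsimony and Bayesian trees, using GTR with gamma rates where a model is needed. Run 1,000 bootstraps for the first two and check convergence for the third. For two fully resolved trees with n tips, relative Robinson–Foulds distance is the number of unshared splits divided by 2(n − 3). Interpret only strict consensus clades, preferably those spanning several sites, remembering that methods can share biases.

Short reads carry less information, so assign them last, removing other types and flagging reads that miss the diagnostic positions. Finally, mark type and habitat on an unfiltered tree to see how much pooling mattered.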